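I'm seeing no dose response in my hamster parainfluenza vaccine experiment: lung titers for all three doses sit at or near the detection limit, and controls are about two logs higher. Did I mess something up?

Probably not. All three doses most likely protected as fully as your assay can measure, so any dose response is hidden below the detection limit.

- Compare prechallenge neutralizing titers and nasal turbinate loads, which often separate doses when lungs don't.
- Check controls against earlier runs, since two logs is a narrow window. If they're low, back-titrate the inoculum and confirm you harvested near the peak, usually day four or five.
- If you need a curve, keep your lowest dose as a bridge and add three tenfold steps below it, with about six hamsters each. Plating more homogenate can also lower the detection limit.

For now, report protection at all doses tested, with a reduction of about two logs or more.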